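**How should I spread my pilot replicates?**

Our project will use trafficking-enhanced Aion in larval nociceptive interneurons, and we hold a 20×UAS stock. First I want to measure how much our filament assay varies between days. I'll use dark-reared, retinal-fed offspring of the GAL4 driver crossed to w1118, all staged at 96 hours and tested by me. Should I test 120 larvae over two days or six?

**Best answer**

Differences between handlers are the usual nuisance, but you're doing all the testing.

A baseline measured in a project with a strongly expressed, well-trafficked opsin did make me pause. Those two enhancements can add up to too much: this Aion impairs unlit larvae from 20×UAS, though 5×UAS is enough to silence. Whatever the unknown mechanism is, however, it requires the animal to carry the opsin. Neither parent in your pilot cross does, so these rolling rates can't be affected.

Plan it as you would any pilot. Use six days of twenty larvae, from independent vials at the same hour, and allow for binomial sampling error when estimating the variation between days.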